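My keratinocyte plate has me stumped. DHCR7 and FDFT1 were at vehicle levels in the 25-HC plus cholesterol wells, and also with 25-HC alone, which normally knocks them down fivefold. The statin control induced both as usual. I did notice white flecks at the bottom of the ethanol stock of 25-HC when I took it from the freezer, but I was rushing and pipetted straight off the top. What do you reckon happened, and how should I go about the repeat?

Those flecks were almost certainly 25-HC that had come out of solution in the freezer, so you pipetted depleted liquid and underdosed both sets of wells. The normal statin response says the cells' SREBP pathway and your qPCR were working. Cholesterol alone can be a weak suppressor, especially from ethanol, so the flat combination wells fit too.

I'd make a fresh stock if you have powder, because the old tube's concentration is now uncertain. Dissolve it at about 2.5 to 5 mM (1 to 2 mg/mL) in absolute ethanol and store small, tightly capped aliquots at minus 20 °C, protected from light. Before each use, warm the closed tube, vortex and check it against a light. If you must use the old stock, give it 5 to 10 minutes at 37 °C, with brief bath sonication if needed, and discard it if anything remains. Once redissolved, it may run a little strong, since you removed solvent and left the solid behind.

Add the stock to warm medium with immediate mixing, and keep ethanol matched across wells, ideally at 0.1 to 0.2%. Make one batch of 25-HC medium and split it for the wells with and without cholesterol. Repeat your usual dose and timing with vehicle and statin controls, and add cholesterol alone so you can see what it contributes. If your cholesterol is a cyclodextrin complex, include 25-HC plus matched empty cyclodextrin too, since the carrier can bind 25-HC and weaken its effect.

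If cells are precious, first do a small overnight test of vehicle, redissolved old stock and fresh stock, reading just one of the two genes. Suppression by both confirms precipitation, while suppression by only the fresh stock means the old one should go. If neither works, check the dilution and whether the medium or confluence has changed, comparing vehicle Ct values with earlier runs to see if the baseline was already low. Log this plate as a dosing failure.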